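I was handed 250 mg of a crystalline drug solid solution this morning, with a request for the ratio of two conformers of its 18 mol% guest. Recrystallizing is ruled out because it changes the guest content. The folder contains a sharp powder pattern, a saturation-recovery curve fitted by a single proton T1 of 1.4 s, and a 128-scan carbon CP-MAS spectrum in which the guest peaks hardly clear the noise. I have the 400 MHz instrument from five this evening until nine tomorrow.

Most people would simply collect many more scans, and I should check whether that fits the booking. It fails when proton T1 runs to hundreds or thousands of seconds, because a night then buys only tens or hundreds of scans. For such a powder I would consider dry ball-milling with a little anhydrous CuCl2, which can bring T1 down to about a second.

This sample is already at 1.4 s, with no slow component in its recovery. The trial spectrum is noisy because it contains only 128 scans. Copper would offer little gain, and milling could disturb the very populations I have been asked for.

I will pack the powder as received and set the recycle delay to 1.3 × 1.4 s, or about 1.8 s. Allowing an hour for setup leaves fifteen hours, which gives nearly 30,000 scans and roughly fifteen times the present signal-to-noise. Tomorrow I will fit the same carbon site in both conformers, bearing in mind that the area ratio assumes similar cross-polarization efficiencies.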